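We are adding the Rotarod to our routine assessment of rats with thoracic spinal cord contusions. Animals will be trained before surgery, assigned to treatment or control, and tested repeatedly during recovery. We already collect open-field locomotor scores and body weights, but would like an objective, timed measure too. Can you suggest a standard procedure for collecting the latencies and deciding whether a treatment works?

With a thoracic lesion, even a paraplegic rat can still cling with its forepaws. An animal that slides off without reaching for the rod has therefore told you little about its hindlimbs. Be prepared for a third to a half of injured rats to behave this way, however well they trained, although rates may differ between laboratories.

Calling those trials 0 s mixes motivation with motor function, widening the spread and pulling the groups together. Discarding all zeros flatters recovery by losing the worst-affected animals. Your most important safeguard is to record effort in its own right, under rules settled before the first test.

1. Count a placement as attempted when the rat takes hold with its forepaws and works to stay on.
2. Keep the operator blinded and a camera running. Log grasp and effort first, and seconds afterwards.
3. Give an attempting rat its fall time, or 0 s with an inability code if it cannot bear its weight.
4. When a rat fails to grasp, releases passively or jumps, offer two more placements after rest. Examine it for pain or illness and test its grip on a cage lid. Persistent non-attempts get a refusal code and an empty latency cell.
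5. Alongside latency, list grasp, hindlimb stepping, outcome code, retries, weight and that week's open-field score.
6. Take each session's mean over attempts, inability included. With no attempts, the session is missing.
7. Present weekly refusal counts for each group. As impairment may itself discourage trying, repeat the comparison with refusals at zero and disclose any change in conclusion.
8. Have another blinded rater score the footage. Query zeros in rats with weight-supported stepping, and compare late declines with weight gain.

The grasp rule has not been validated and is unsuitable for cervical injuries. Nor has separating refusals been shown to reveal a treatment effect. Budget animals for refusal, and retain open-field scoring as your primary outcome unless a pilot shows that most rats take part.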